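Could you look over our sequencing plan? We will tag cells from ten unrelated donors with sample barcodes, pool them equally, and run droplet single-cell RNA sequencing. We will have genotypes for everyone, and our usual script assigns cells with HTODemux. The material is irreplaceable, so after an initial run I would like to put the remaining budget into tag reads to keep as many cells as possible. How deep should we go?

Start near 100 tag counts per cell, which suits most callers, and let your pool tell you whether it needs more. Beyond an optimum, HTODemux and GMM-Demux lose growing numbers of good cells to false doublet calls. They do this on CellPlex-tagged lung tumour cells, and I would check any other pool for it. Personally, I think they come to read background as a second label through judging tags one by one.

1. Fix the barcode list and sample 1%, 10%, 50% and 100% of the tag reads.
2. At each depth, run HTODemux and either demux_tags or deMULTIplex2. Look for HTODemux's doublets continuing to accumulate after the other's stabilise.
3. Compare both with genotypes, making sure the alternative neither overlooks real doublets nor leaves too many cells unassigned.

Don't substitute hashedDrops or hashSolo as equivalents. Default hashedDrops can abandon nearly all singlets in noisy data, while relaxing it, or using hashSolo, can admit over half of true doublets.

Adopt the recommended caller once it passes, and keep your money unless assignments are still improving at full depth.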